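It is natural to suppose that a repeatable caliper reading of a mouse's cheek tumor is an accurate one. Small tumors, however, are buried in muscle, and the jaws enclose both. A mouse with hardly any tumor can qualify for an experiment, however often it is measured.

A reproducible plateau can be equally deceptive. When certain grasses receive isotopically labelled carbon dioxide, the final labelled fraction of malate exaggerates the fraction engaged in photosynthesis, probably because slower pools join in. Each measurement has wider boundaries than its target, and suffers most when the target is small.

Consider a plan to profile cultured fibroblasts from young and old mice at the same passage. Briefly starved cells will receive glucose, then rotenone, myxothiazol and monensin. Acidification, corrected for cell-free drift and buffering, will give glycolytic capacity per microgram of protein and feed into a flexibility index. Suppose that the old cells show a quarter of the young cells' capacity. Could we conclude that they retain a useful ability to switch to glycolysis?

The claim depends on a small reading from an unselective detector, which is where other contributions weigh most. Glycolytic acid is the tumor or the active malate, and any other apparent acid is the muscle or the slow pools. The old cells could be credited with flexibility that they largely lack.

Here, though, the extra contributor has not been identified. What is known is that MCF7 cancer cells, so treated, yield about 15–18% of their glucose value without any sugar, despite standard corrections. That figure cannot be transferred to fibroblasts, but it is close enough to a quarter to demand a check.

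For each age, add glutamine-only and pyruvate-only wells on the same starvation and injection schedule. Recalculate capacity and flexibility with and without their values, and accept the conclusion only if it holds both ways. If it does not, compare lactate and proton release over the same interval in glucose and glutamine wells. Excess acid in the glucose wells about equal to the floor would support subtracting it, whereas agreement would argue against doing so.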